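In certain mutant zebrafish, green cells spread across the heart's atrium. The glow comes from a pacemaker reporter, yet the pacemaker is absent. Many of the cells belong to the heart's outer covering, which the reporter also labels.

Protein blots have a counterpart. An antibody to the Sigma-1 receptor can reveal an apparent giant complex even in cells without the receptor, for unknown reasons. Both labels get credit for more selectivity than they have.

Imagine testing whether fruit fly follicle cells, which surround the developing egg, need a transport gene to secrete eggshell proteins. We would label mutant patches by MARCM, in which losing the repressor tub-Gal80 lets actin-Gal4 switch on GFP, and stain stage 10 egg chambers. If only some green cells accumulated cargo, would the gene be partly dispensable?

Once again a signal is serving as proof of identity, so whatever shares it shares the verdict. Genetically normal green cells would be the impostors here, secreting properly and making an indispensable gene look optional.

Limited evidence indicates that such cells do appear from stage 6, probably because the activator overpowers its repressor. The conclusion must therefore wait for clones marked independently, by loss of a ubiquitin-driven nuclear label. Dissection injuries can remove that label too, so the tissue should be parted with needles, fixed before pipetting, and compared with ovaries unable to form clones. A partial requirement becomes worth considering only if confirmed stage 10 mutants still secrete normally.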